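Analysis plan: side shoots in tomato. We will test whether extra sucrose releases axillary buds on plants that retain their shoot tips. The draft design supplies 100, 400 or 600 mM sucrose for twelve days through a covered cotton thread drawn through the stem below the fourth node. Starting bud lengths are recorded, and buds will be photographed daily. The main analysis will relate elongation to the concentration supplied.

Bud growth reflects the sugar that arrives, and at 300 mM or more, sucrose can crystallize along even a covered wick. Underdosing could then resemble insensitivity. We will therefore keep 400 and 600 mM but feed them through the rachis, the central stalk of the bud's leaf. We will leave two basal leaflets, immerse the freshly cut tip immediately, keep it submerged, and recut 0.5 cm after a week. Each route will be analyzed separately against its own mannitol control. Because the evidence comes from rose, we will first check tomato uptake with ¹³C-sucrose.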